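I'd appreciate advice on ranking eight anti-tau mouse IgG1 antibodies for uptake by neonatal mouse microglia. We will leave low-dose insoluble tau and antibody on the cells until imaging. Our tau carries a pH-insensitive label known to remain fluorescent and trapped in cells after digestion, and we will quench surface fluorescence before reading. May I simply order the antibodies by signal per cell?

Yes, you may. Brightness misleads when tau is immunostained in these cultures, because digestion erases the signal and active antibodies can leave the dimmest cells. Your label survives digestion and stays inside, while quenching removes the surface contribution, so fluorescence reports cumulative uptake. Read all wells after the same exposure, subtract the background from cells without labelled tau, and calculate total fluorescence per viable cell. Divide by the matched isotype control from that preparation, and put the antibody with the highest ratio at the top.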